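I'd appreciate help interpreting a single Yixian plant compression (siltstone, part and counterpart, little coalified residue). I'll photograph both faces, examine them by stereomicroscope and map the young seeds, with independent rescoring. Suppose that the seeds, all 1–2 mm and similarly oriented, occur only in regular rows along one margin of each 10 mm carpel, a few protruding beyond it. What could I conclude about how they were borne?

Compression flattens an organ while largely preserving the positions of its parts in the bedding plane. Splitting the rock then divides that record between part and counterpart, sometimes passing through the organ and revealing its contents. With little coalified residue, cellular detail will be scarce, so your evidence for attachment will come mainly from outline, relief and arrangement.

Flattening can also superimpose unrelated objects, which raises the possibility that seeds from another plant settled on the carpels before burial. But stray seeds should lie at various positions across the carpels and in the surrounding siltstone. A current could sort them by size or bank some against an edge, but it would not space them in regular, similarly oriented rows along just one margin of every carpel while leaving none elsewhere. Given the pattern you describe, chance association can be set aside.

You could conclude that the seeds belonged to these carpels and were borne in series along one margin, which indicates marginal placentation. That margin is most naturally interpreted as the ventral suture, much as in a follicle or pea pod. Their shared orientation suggests a consistent mode of attachment, and their similar size suggests a broadly similar developmental stage. Agreement between the two faces and the independent scoring would make this a well-supported reading of the specimen, even if individual seed stalks are not preserved.

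The few protruding seeds fit that arrangement. A seed 1–2 mm long attached at the edge of a 10 mm carpel needs to shift only slightly during flattening, or lie at a partly open suture, to project past the outline. I would describe the seeds as borne in marginal rows, with a few extending beyond the margin as preserved, which leaves open whether those few were exposed in life.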